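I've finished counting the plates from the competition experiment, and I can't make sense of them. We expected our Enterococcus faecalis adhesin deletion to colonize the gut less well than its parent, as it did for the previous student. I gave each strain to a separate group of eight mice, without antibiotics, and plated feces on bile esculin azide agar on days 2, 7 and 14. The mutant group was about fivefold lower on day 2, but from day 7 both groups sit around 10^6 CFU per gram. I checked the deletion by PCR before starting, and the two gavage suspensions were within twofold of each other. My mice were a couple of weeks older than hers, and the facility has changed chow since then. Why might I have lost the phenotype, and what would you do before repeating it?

My best bet is that from day 7 you were counting the mice's own enterococci. Bile esculin azide doesn't distinguish them from your strains, and 10^6 CFU per gram is a plausible native level. Without antibiotics, introduced E. faecalis often fades, so the day 2 difference may be your real phenotype.

Before repeating it, I would do the following:

1. Plate feces from undosed mice from the same source. Similar counts would strongly suggest background.
2. Test about 20 late colonies per group with your deletion PCR. Wild-type bands or no product in the mutant group mean residents or cross-contamination. The parent needs a strain-specific marker, since native E. faecalis may carry the gene.
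3. Check the previous student's protocol for selective plates or antibiotic pretreatment. If your strains are OG1RF derivatives, rifampicin and fusidic acid will select them, and you could replate any frozen feces.

If the colonies really are your strains, the defect may be transient, or the chow or microbiota may have changed its importance. Two weeks of age is less likely to matter.

For the repeat, use selective plates, sample before gavage and on days 1 and 3 too, and spread each group over several cages. Separate groups don't test competition directly, so I'd also give differently marked strains together at 1:1 and calculate a competitive index within each mouse.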